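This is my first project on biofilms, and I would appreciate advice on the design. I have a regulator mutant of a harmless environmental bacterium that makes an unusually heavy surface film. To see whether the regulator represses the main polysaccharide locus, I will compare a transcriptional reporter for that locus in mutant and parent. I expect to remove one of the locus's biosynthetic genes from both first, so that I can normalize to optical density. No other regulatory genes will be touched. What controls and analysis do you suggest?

Keep the parent and regulator mutant with their polysaccharide genes intact, and assay them next to the two deletion derivatives. Leaving the other regulatory genes alone does not ensure unchanged regulation. Loss of a biosynthetic enzyme can itself produce a reporter difference that all but vanishes when matrix is being made. Nobody knows how common this is, so check it directly.

Grow the four strains together under film-forming conditions. Disperse each whole culture and verify that subsamples agree. Where that fails, lyse the cells well and switch every strain to protein normalization. Work out mutant divided by parent, and mutant minus parent, for each background. The interaction in a two-way ANOVA on log activity tests whether the ratios differ.

Let the intact pair determine what you say about the film. Agreement between backgrounds supports using the easier strains under those conditions. An effect seen only in the derivatives calls for rebuilding them and, if it recurs, labeling it background dependent. If the intact pair differs little, use deletions and reporters for other matrix components to seek the cause of the heavy film.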